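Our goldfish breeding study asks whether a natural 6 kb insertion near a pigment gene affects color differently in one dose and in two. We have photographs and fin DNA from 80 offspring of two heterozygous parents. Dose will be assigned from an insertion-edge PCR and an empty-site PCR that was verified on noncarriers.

Before modeling color, we will sequence empty-site products from fish positive in both reactions. Goldfish have a duplicated genome, so without an intact target, the primers may copy its same-sized homeolog. Noncarriers cannot reveal this.

At positions distinguishing the copies, target bases will support one dose. Consistent homeolog bases will indicate two, subject to the band disappearing with more specific primers while heterozygotes retain it.

One third of carriers should have two doses. If none does despite on-target reads, we will suspect an abnormal insertion allele and drop the Mendelian assumption.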